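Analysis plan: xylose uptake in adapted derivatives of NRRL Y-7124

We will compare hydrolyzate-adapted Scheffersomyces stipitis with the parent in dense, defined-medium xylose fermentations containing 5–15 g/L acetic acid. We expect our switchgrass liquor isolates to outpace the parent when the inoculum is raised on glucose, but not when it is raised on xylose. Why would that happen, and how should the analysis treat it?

Preculture sugar changes the winners in this system. Following growth on glucose, the parent loses roughly two-thirds of its rate, while liquor-adapted cells largely hold theirs. The cause is unsettled. They may switch sugars more readily, or they may just be healthier at harvest, so we will attribute no mechanism to the difference.

Because either ranking alone can omit about half of the improved strains, we will compute parent-relative uptake separately for each preculture. Leaders from both will proceed to our process hydrolyzate, where performance will determine the selection.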